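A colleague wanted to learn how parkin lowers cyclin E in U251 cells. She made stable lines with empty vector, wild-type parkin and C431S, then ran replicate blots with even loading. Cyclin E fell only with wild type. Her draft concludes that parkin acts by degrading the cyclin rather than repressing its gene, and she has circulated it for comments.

These blots cannot decide the question. C431S can lose repression too, so purely transcriptional control could look identical, and C431A is no assured remedy. Instead, give catalytically intact parkin an N-terminal nuclear export signal. Confirm its redistribution and activity, match wild-type abundance, and measure cyclin E transcript and protein throughout. If the fusion stops repressing the transcript but still lowers protein, degradation probably contributes. If both rebound, repression is favored, though nuclear degradation is not excluded. This separation is only lightly tested, so follow up with promoter and turnover assays.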